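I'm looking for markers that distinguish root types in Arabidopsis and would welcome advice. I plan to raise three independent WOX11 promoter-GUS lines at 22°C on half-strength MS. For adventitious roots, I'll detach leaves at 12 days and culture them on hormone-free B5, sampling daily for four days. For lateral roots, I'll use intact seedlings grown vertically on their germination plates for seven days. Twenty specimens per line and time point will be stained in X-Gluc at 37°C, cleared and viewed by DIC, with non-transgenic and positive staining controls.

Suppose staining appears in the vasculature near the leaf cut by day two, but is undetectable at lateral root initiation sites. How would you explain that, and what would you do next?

The two kinds of root start from different cellular situations. In a detached leaf, auxin accumulates near the cut and induces WOX11 in procambium and nearby parenchyma, helping those cells become root founders. In an intact seedling on agar, lateral roots arise from already competent pericycle cells through ARF7 and ARF19, without needing that step. The routes then converge on genes such as LBD16 and WOX5, so an early difference is what you would expect.

I did consider whether you could be missing a brief signal in the lateral roots. However, seven-day-old roots carry a developmental series of initiation sites, so twenty seedlings per line should cover the early stages many times over. These thin roots also admit X-Gluc readily, and agreement among three lines makes an insertion effect unlikely.

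The leaf signal could also reflect wounding or the change of medium. A general response would more likely follow the whole cut edge or spread across the explant, whereas vascular staining where roots will form fits founder cell specification. The difference between B5 and half-strength MS is unlikely to create such a local, all-or-none pattern, and growing some intact seedlings on B5 would check it easily.

I would read your result as WOX11 promoter activity marking early adventitious root initiation and distinguishing it from ordinary lateral root initiation under these conditions. Next, section the stained region and follow it alongside a WOX5 reporter, expecting WOX11 to fade as primordia form. Block auxin transport with NPA, which should suppress both staining and rooting, and try restoring them with IAA. Test function with wox11 wox12 mutants, expecting reduced leaf rooting with largely normal lateral roots. Finally, stain cut primary roots, where WOX11 may well switch on, to establish whether your marker follows the route of initiation rather than the organ of origin.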